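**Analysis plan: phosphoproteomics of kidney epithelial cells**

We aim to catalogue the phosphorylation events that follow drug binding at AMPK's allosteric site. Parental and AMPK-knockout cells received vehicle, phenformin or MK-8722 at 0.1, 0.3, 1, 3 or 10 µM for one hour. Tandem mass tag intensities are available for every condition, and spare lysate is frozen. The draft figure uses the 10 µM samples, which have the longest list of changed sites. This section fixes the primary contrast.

The primary contrast will be vehicle against the lowest dose that strongly phosphorylates established AMPK substrates. List length will play no part in that choice. MK-8722 can recruit AMP sensing at a few micromolar and impair respiration around 10 µM, so the longest list may include the consequences of energy stress. Filtering against the knockout cannot resolve this, since AMP-driven activation also requires AMPK.

Before testing individual sites, we will blot the spare lysate for phospho-ACC, phospho-raptor and AMPK phospho-Thr172, normalising each to its total protein. The selected dose must bring both substrates close to their plateau while leaving Thr172 near vehicle levels. We anticipate 1 µM or less. Phenformin will provide the reference pattern for stress.

Doses that raise Thr172 will be reported separately as potentially mixed in mechanism. That label is provisional, because drug binding can also slow Thr172 dephosphorylation. Before calling any site unique to those doses allosteric, we will require its response to persist in cells expressing AMP-insensitive γ1 R299G, with wild-type γ1 as the comparator.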